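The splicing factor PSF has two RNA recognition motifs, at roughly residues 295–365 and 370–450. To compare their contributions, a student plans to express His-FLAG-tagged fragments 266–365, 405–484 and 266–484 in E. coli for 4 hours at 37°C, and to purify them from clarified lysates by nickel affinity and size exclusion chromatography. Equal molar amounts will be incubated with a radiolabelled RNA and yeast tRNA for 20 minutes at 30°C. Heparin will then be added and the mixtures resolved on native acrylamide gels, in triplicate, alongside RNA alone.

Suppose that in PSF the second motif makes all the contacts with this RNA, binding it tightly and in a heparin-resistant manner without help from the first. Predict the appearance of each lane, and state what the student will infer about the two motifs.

Only 266–484 will give a shifted band. The 266–365 and 405–484 lanes will resemble RNA alone. The student will probably infer, wrongly, that binding requires both motifs together.

Fragment 266–365 fails because the first motif does not contact this RNA, whereas 266–484 contains the intact second motif and forms a heparin-resistant complex. Truncation need not unfold a domain if the cuts fall outside it, but 405–484 lacks about 35 of the second motif's 80 residues, including its first β-strand and RNP2 sequence. Any soluble protein recovered will almost certainly be misfolded and inactive. A fragment spanning roughly 366–484 is needed to test the second motif alone.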